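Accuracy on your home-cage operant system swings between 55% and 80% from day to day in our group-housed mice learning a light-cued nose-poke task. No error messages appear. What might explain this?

My best bet is that the daily figure reflects changes in which mice are working and how motivated they are. In a group cage, one busy, poorly performing mouse can drag down the pooled score, and sated animals poke carelessly. Plot accuracy and trial count per mouse per day first. If individuals are steady while their shares of trials change, average by mouse and use blocks of 100 trials. If one hogs the port, cap its trials per visit.

If they all dip together, compare bad days with the husbandry log. Cage changes, extra food or water, and weekend routines can all shift performance. Keep these consistent, and score from one lights-off to the next, since midnight usually splits their active period. If errors cluster in the light phase, room lighting may be washing out the cue, so shade the ports or test only in the dark.

Next, consider a silent hardware fault, as a sticky valve, air bubble or bedding in a sensor needn't raise an error. The giveaway is errors concentrated at one port, or implausibly quick responses. Clean the sensors, check each light, and trigger 50 rewards per port and weigh the output. If you use RFID, compare an hour of video with the log, because two mice entering together can scramble identities. A narrower entrance tube helps.

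Finally, mice that are still learning often drift between following the cue and favouring a side or repeating the last rewarded choice. If the hardware passes but the bias remains, add correction trials, excluded from scoring, and a timeout of about five seconds. Check too that automatic stage changes aren't raising the difficulty after every good day.

If nothing stands out, give each mouse 30 minutes alone with the system daily for a week at fixed settings. Steady scores would point to competition or motivation in the group cage.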